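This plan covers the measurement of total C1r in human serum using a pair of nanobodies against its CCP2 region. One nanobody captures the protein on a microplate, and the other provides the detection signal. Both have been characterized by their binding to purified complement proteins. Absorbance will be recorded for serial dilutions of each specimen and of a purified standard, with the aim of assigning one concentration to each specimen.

Nearly all C1r in serum is bound to C1s and C1q in the C1 complex, which depends on calcium to stay assembled. CCP2 nanobodies can give almost no signal from such samples, probably because their epitopes are inaccessible. Nanomolar binding to purified C1r2/C1s2 does not exclude this, since it involves neither C1q nor both nanobodies together. Simply omitting calcium and diluting 1:100 can also fail, whatever equilibrium calculations suggest. The complex will therefore be dissociated by chelation.

1. The assay buffer will be PBS with 0.05% Tween-20 and 0.5% BSA, containing 1 mL of 0.5 M EDTA per 100 mL to give 5 mM. No calcium will be added.
2. Specimens will be diluted 1:100 and then serially in this buffer. A serum at 50 µg/mL will thus enter the series at 500 ng/mL.
3. Standards will receive the same buffer. If tetramer is used, its C1r content will be calculated as 0.52 times its mass.
4. Capture will proceed for two hours at 37 °C, followed by washing and detection. A one-hour preincubation in EDTA at 4 °C will be adopted only if it improves on immediate loading.
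5. Values inside the standard curve will be multiplied by their dilution factors and averaged, provided that they agree.

This approach is known to permit detection with one nanobody pair, but accurate quantification must be established locally. Serum and purified C1r will be tested with and without EDTA, where improvement in serum only will indicate unmasking. Raising the EDTA concentration should produce no further gain, and treated serum should match paired EDTA plasma. Depleted serum and purified C1s should give background readings. Recovery of added C1r will not be accepted as sufficient evidence, because a spike can be visible while endogenous protein stays concealed.

Aliquots intended for assays of intact C1 or its activity will be kept free of EDTA.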